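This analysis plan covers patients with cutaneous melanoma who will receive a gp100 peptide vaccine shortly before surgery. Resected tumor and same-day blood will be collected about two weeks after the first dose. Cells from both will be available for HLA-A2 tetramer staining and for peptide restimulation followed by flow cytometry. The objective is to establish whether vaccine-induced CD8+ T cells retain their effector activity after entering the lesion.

We will report background-subtracted tetramer and IFN-γ frequencies separately. Their quotient will not be called percent functional, because impaired, self-reactive cells can escape tetramer staining while still answering concentrated peptide. A tetramer-to-IFN-γ ratio below one in tumor and near one in blood will suggest undercounting. Support comes from limited mouse work, so we will check the direction in each patient.

Functional endpoints will be IFN-γ intensity, TNF-α coproduction and CD107a among IFN-γ+ cells, plus sensitivity across tenfold peptide dilutions normalized to a top-dose plateau. Each will be compared between tumor and blood.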